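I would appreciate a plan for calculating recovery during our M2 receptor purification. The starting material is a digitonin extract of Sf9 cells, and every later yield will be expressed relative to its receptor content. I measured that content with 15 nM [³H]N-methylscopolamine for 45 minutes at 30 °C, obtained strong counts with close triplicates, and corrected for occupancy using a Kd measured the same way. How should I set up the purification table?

A table built on those counts could misstate the starting receptor content and every recovery calculated from it. Binding in your extract passes through a maximum at about 20 minutes, so at 45 minutes it is well above equilibrium. Your occupancy correction is also suspect. Waiting five dissociation half-lives is no safeguard, because sites appear to move gradually to lower affinity even when dissociation looks simple.

First, repeat the full saturation curve with an incubation of about 15 hours at 30 °C. Expect lower counts and a Kd around 10 nM.

Second, run low, middle, and high concentrations alongside it, sampling often in the first hour and then at 3, 6, 9, 15, and 21 hours. The last three readings should agree and lie on the saturation curve. That outcome favors redistribution, whereas a persistent fall suggests inactivation.

Finally, multiply the fitted capacity per milliliter of extract by the total volume, and label the result as N-methylscopolamine sites. Establish the timing separately for purified fractions, since they may behave differently.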